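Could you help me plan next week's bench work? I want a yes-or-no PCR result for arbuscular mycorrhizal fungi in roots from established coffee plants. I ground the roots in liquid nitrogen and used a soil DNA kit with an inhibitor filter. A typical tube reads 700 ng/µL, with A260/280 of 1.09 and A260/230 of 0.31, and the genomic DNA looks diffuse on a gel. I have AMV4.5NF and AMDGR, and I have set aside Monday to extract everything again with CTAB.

Spend Monday amplifying the extracts you already have. I expect them to work, because the compounds that distort absorbance do not necessarily inhibit Taq after dilution, and this short, multicopy target tolerates some fragmentation. CTAB could give you slightly better ratios and still leave you with empty lanes.

1. Divide each reading by 20 to find its dilution factor. For your typical tube, mix 2 µL with 68 µL of water. The true concentration will probably be below 20 ng/µL, but little is needed.
2. Put 2 µL into a 25 µL reaction with each primer at 1 µM. Cycle 35 times through 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
3. Keep extracts showing a clear band near 300 bp, provided the water control is blank.
4. If one fails, vary the template in both directions and spike a reaction with amplifiable DNA to check for inhibition.

The evidence is thin for weakly colonised roots, so treat negatives cautiously. Sequence a band to confirm its identity.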